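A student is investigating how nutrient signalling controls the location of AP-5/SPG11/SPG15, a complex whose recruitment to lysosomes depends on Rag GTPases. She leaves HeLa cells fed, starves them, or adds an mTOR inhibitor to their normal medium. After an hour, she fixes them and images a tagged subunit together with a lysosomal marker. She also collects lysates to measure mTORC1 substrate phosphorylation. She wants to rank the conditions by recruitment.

1. What order should she predict?

Starved cells should rank highest, fed cells next and inhibitor-treated cells lowest, with even their basal puncta largely lost.

2. Why would the phosphorylation data suggest the wrong order?

Both treatments lower kinase activity, but starvation removes mTORC1 from lysosomes and the inhibitor traps it there. Retained mTORC1 may exclude the complex, though this is unproven.

3. How can she check?

She should stain for mTOR to confirm its location, count the subunit's puncta in all cells at one threshold, and divide treated means by the fed vehicle mean within each replicate.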